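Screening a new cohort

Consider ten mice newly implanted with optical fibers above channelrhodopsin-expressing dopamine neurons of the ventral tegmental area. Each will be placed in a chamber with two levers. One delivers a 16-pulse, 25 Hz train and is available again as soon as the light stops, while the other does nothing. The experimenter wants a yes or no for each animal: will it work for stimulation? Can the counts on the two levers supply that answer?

They can. A continuously available lever becomes misleading when the task is to rank train lengths. Mice press at much the same rate for 4, 8 or 16 pulses at 25 Hz under that arrangement, and the rates spread apart when each train is followed by 1 s in which presses earn nothing. Because laboratories differ in their results, anyone ranking trains should check the shortest and longest with and without that pause.

This screen, however, involves a single train and asks only whether it supports responding. Immediate re-arming clearly distinguishes reinforced from unreinforced pressing. A pause would add nothing to that judgment, and by lowering responding for weaker stimulation it could make a working implant look ineffective.

Run the screen in the ordinary way. Deliver a train for every active-lever press made while the light is off, record both levers, and follow each mouse across sessions. Look for active pressing that grows and remains clearly above inactive pressing. Accept the animals that show this pattern as working for stimulation.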